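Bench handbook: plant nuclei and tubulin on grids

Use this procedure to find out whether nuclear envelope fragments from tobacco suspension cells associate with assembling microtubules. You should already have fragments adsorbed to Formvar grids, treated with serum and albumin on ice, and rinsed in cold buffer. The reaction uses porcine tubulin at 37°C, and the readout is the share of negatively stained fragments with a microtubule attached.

1. Before adding tubulin, reblock for 15 minutes at 37°C in 10% goat serum. Ice-blocked film can grip microtubules when warm, creating accidental contacts, and warm buffer alone would leave any exposed sites uncovered.
2. Include protease inhibitor cocktail at 1:100 in that serum, since warmth encourages proteolysis.
3. Rinse briefly to limit carryover, then apply tubulin.
4. Run fragment-free grids unblocked, cold-blocked and reblocked, because evidence for this treatment comes from one assay system. Unblocked grids confirm assembly. Reblocked grids should be almost empty; otherwise, lengthen step 1 and retest.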